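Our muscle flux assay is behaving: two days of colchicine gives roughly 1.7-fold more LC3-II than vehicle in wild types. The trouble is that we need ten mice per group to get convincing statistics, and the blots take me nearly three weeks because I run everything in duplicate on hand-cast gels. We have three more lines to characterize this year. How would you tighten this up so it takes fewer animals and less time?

I would drop the duplicate blots and work on variance, since differences between mice usually outweigh those between lanes. Confirm that from your existing duplicates. If they agree within about 15%, single lanes are enough.

- Use precast 26-well 4–20% gels, rapid transfer to 0.2 µm PVDF and fluorescent detection. A cohort should then take three or four days.
- Balance groups across gels, and include a pooled reference lysate on each.
- Normalize to total protein, and run one dilution series to find the linear range, since saturation shrinks your effect.
- Use littermates matched for age and sex, and harvest at a fixed hour after the same brief food withdrawal, such as four hours.
- Powder the whole muscle before sampling, because fiber type varies by region.
- Analyze log-transformed values with gel and cohort as blocks.

For a 1.7-fold effect at 80% power, you need about six mice per group at a 30% coefficient of variation, or four at 20%. Comparing flux between genotypes needs more, because that tests the genotype by treatment interaction, so calculate power for it before cutting numbers.

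The biggest animal saving may come from running the three lines together with shared wild types, provided background and housing match. If variability stays high, pilot paired ex vivo muscles with and without lysosomal inhibitors, making each mouse its own control.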